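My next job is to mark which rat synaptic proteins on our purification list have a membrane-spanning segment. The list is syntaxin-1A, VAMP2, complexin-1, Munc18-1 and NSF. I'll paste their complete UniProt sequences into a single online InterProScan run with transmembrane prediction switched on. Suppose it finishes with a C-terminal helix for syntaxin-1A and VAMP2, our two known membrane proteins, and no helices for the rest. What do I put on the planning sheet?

An exact match to UniProt could cost a protein its terminal helices in online InterProScan around 2013, as experience with BACE-family proteases showed. On a setup behaving that way, an empty helix track would leave anchoring undecided.

That doesn't describe this run. Syntaxin-1A and VAMP2 are unedited UniProt sequences too, and their terminal helices are there in the output. The predictor is running, and its calls are reaching the report for exact matches. The other three proteins go through the same job at full length, so I can take their negatives as ordinary predictions.

I'll copy over the two sets of helix coordinates and note the software version and run date. Both helices sit at the C-terminal end, as expected for tail anchors, so the full-length versions of those two go under detergent purification. Complexin-1, Munc18-1 and NSF go on the sheet as predicted soluble, and I'll send it to the bench on that basis.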